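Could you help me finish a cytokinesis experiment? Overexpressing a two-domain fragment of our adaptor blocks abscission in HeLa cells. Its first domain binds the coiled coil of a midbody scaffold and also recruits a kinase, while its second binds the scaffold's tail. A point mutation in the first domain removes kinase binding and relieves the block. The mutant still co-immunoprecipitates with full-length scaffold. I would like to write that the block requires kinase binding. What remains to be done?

Your mutation sits in a domain that also holds the scaffold. The tail contact could sustain your pull-down even if the coiled-coil contact were gone.

The decisive experiment uses scaffold lacking its tail. Co-immunoprecipitate it with the wild-type and mutant fragments, alongside full-length scaffold and scaffold lacking the coiled coil. Check that inputs match and that wild type binds each deletion. Use the exact fragment from your abscission assay, since the mutation may behave differently in an isolated domain.

Next, disable the fragment's tail-binding site. If it still blocks abscission, your original control may have reported a dispensable contact. Then score truncations for kinase binding, scaffold binding and inhibition. One that inhibits without binding kinase argues against simple kinase sequestration.

Credit the kinase interaction only if both scaffold contacts survive individually. If the mutant fails to bind tailless scaffold, write that it loses both kinase binding and the coiled-coil contact, and that the block may require either or both. These pull-downs will not establish affinity or direct contact.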